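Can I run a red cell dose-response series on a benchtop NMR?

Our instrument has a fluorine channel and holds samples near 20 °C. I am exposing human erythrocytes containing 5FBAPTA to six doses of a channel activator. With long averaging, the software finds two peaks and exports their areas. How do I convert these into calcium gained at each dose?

Most people would first divide the bound area by the exported total. That reads low, because at your temperature an apparently protein-bound calcium complex blurs into the baseline. It holds perhaps a third of the chelated calcium, though that figure is too uncertain to use as a correction.

Borrow a probe that reaches 37 °C. Rinse the cells in calcium-free saline, lyse them, and collect relaxed spectra warm. Include the wide peak near 7.3 ppm in both the bound area and the total. Multiply their ratio by the cellular chelator concentration, then subtract the predose value.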